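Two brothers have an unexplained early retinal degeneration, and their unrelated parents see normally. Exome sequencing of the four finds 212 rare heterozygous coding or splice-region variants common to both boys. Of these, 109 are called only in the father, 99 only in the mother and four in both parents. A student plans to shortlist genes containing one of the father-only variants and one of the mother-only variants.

**Question 1. When can a filter like this lose a causal pair that was detected in the children?**

It does so when the caller overlooks an allele in a carrier parent, as happens most often near homopolymers and other repeats. The variant then appears in both children and in neither parent, and the parents' reads must be inspected before it is dismissed.

**Question 2. Has that happened to any of these variants?**

No variant is left without a parental source, because 109 + 99 + 4 = 212. There are no unassigned variants to rescue, so searching the parental alignments for them would add nothing.

**Question 3. How should the student proceed?**

The student should apply the filter as planned, across all genes. The resulting pairs can be ranked by population frequency, predicted effect and relevance to the retina, and the best confirmed in the family by Sanger sequencing. As in any recessive analysis, homozygous variants and deletions need searches of their own.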